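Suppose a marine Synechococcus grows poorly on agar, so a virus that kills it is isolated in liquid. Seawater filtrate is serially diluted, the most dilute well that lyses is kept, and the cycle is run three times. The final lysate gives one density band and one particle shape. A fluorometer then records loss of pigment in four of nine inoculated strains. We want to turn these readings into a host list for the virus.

Begin with what produces the signal. If phage A lyses a set of strains H(A), and phage B lyses H(B), a lysate holding both will, barring interference, lyse

H(lysate) = H(A) ∪ H(B).

One phage with that combined range would produce the same list. The readings therefore belong to the lysate until we know its membership.

Does purification settle that? With a mean of m infectious units per well, the chance that a lysed well received exactly one is m × exp(−m) / (1 − exp(−m)), which approaches one at high dilution. Yet equating one unit with one genome assumes that phages travel independently and that the host contributes none. Plaque picking makes the same assumption, and distinct phages can persist through it together. Matching density and shape cannot close the gap, since different genomes can occupy similar particles. The procedure follows from this.

1. The difference lies in packaged DNA, so sequence nuclease-treated particles from the assayed lysate. Assemble all clean reads de novo and retain every viral contig. Everything else depends on this step.

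2. Each tailed phage needs its own terminase, portal and capsid genes, so count circular assemblies with that set. Check coverage and unmapped reads for minor members. If one genome explains essentially all viral reads at depth, treat the lysate as one phage within detection limits and skip the mixture checks.

3. Multiple genomes might be separable, so screen several fresh endpoint wells with primers specific to each. Expand and resequence wells with one marker. Otherwise, report co-occurrence.

4. The host might supply a genome, so test uninfected cells with those primers and look for integrase, repressor and excisionase genes.

5. Pigment loss does not prove replication, so confirm a rising endpoint titer on each affected strain. For mixtures, use genome-specific quantitative PCR to see which member exceeds its input.

Direct evidence of persistent pairs is scant and gives no rate or mechanism. Broadened host range follows from the reasoning above, and the coverage, prophage and quantitative checks are precautionary.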